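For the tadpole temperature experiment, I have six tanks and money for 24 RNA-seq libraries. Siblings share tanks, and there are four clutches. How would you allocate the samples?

Assuming two temperatures, I'd use three tanks per temperature, put all four clutches in every tank, and sequence one library per clutch per tank. That makes 24, with clutch balanced across tanks and temperatures.

You need to know each tadpole's clutch, so use mesh compartments at equal density. If clutches are already mixed, genotype before choosing samples. For each library, pool equal amounts of RNA from three to five siblings to reduce individual noise, or use single animals if you want to link expression to individual traits.

The tank is your replicate for temperature, so assign treatments randomly and heat each independently. Fit temperature and clutch as fixed effects and tank as a random effect, using dream or limma with duplicateCorrelation. Summing counts within tanks and comparing three against three is a useful check. I'd only use three temperatures, with two tanks each, if the shape of the response is the main question.

Warm tadpoles develop faster, so sample at the same developmental stage, unless you're testing a brief heat exposure, where matched time is better. Take the same tissue at the same time of day, balance extraction and library batches across treatments, and aim for 20 to 30 million reads each. Freeze spares from every clutch in every tank so that a failed extraction doesn't leave a hole.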